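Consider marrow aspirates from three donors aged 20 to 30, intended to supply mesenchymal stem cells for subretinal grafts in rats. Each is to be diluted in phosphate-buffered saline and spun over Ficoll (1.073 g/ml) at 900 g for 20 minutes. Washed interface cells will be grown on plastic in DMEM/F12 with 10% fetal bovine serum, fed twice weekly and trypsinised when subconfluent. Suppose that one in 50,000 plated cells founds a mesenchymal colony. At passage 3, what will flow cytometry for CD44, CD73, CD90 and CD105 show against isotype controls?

A mesenchymal progenitor in this aspirate experiences dilution, a brief spin over Ficoll and washing, all of which it tolerates well. It then settles among a large excess of blood cells, attaches within a day or two and begins dividing in response to serum. Lymphocytes and most other blood cells remain suspended and are removed with successive feeds.

Monocytes also attach, so their persistence deserves consideration, particularly because they can express CD44 and CD105. To alter the profile appreciably, they would need to remain more than roughly 5% of the harvest. They divide little without added growth factors, however, and many stay on the plastic during brief trypsinisation. As a rough illustration, 50 million plated cells would supply 1,000 founders, which would yield about 30 million descendants after fifteen doublings. Continued expansion and three transfers should reduce macrophages to a few percent or less. The low starting frequency thus says little about final purity, and this much growth should not exhaust cells from young donors.

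At harvest, the cell spends a few minutes in trypsin, rounds up and waits in cold staining buffer. Prolonged digestion can reduce surface epitopes, particularly CD44, but these antigens are abundant, and routine detachment with prompt neutralisation should leave ample signal. A short, cold wait will not erase the phenotype acquired in culture.

At passage 3, all three donors should therefore give an essentially single population shifted clearly above the isotype controls for CD44, CD73, CD90 and CD105. Roughly 95% or more should be positive for each, with CD105 often somewhat dimmer. This is the expected cultured mesenchymal stromal phenotype, although it does not itself prove multipotency. Adding CD45, CD14 and CD34 before grafting would document the expected scarcity of blood-lineage cells.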